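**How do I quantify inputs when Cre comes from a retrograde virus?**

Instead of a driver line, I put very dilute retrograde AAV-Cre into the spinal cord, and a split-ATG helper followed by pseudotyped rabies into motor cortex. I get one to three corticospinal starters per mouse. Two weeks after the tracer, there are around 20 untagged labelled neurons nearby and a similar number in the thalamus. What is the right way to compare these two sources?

**Best answer:** Repeat the experiment in several mice with AAV-Cre omitted, keeping the cortical injections, sampling and two-week wait identical. However Cre is delivered, split-ATG helpers can produce a little TVA without it, letting pseudotyped tracer into untagged neighbours. That could explain much of your 20, so a direct comparison would flatter cortex.

Verify that control thalamus is unlabelled. Deduct the average control count from your cortical average alone, then divide by the thalamic average. Afterwards, deduct the worst control's count from each mouse instead, and report as findings only the conclusions that withstand this.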